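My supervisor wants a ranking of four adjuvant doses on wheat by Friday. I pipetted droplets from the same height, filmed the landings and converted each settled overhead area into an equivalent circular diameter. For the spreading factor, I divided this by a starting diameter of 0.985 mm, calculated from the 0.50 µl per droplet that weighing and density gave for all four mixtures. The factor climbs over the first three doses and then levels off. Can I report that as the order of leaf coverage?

Your starting diameter comes from the measured liquid volume, and that makes the answer yes.

Spreading factors can mislead when the starting diameter is read from an image of the falling droplet. Pipetted surfactant mixtures sometimes hold bubbles, which make the droplet look larger and drag the ratio down, potentially most at the highest dose. Air adds practically nothing to a balance reading, however, so it cannot have inflated your 0.985 mm.

You have divided every footprint diameter by the same constant, and those diameters came directly from wetted areas at equal volume and release height. A droplet with a larger factor therefore covered more leaf, and there is nothing to recalculate.

Go ahead and plot the mean spreading factor against dose, with confidence intervals, and give the increase from each dose to the next. If the top two cannot be distinguished, say so. The plateau can be read in the ordinary way, as little further coverage from the last increase in adjuvant, for this droplet size on these wheat leaves.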